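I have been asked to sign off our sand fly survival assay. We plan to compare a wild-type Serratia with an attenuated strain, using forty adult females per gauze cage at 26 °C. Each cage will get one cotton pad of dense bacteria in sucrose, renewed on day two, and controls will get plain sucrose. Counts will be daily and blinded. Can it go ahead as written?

I keep returning to the fact that we are altering the animals' whole ration while assuming it remains adequate. A regimen that normally suffices may have little slack, so a disturbance can tip it into deficiency and make a treatment seem harsh. I remember that nematode larvae grow up on a standard helping of heat-killed bacteria but can arrest on half, probably because heating leaves nutrients barely sufficient.

Our pad is also all the flies can drink. They might shun it when contaminated, or need more water once infected, though neither idea has been tested. I would record those deaths as bacterial killing, and thriving controls would falsely reassure me, since their sugar doubles as clean water.

In Aedes, this arrangement confounds infection with water restriction, costing hosts of an attenuated mutant something like twelve days against three for wild type. I can only suspect it in sand flies, but that is enough to amend the plan. Every treatment will get cages with a second pad of sterile water, out of wicking range and replaced daily, plus matched cages without. I will plate about six guts per group at 24 to 48 hours to check exposure. If we can afford only one condition, I will keep the water.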